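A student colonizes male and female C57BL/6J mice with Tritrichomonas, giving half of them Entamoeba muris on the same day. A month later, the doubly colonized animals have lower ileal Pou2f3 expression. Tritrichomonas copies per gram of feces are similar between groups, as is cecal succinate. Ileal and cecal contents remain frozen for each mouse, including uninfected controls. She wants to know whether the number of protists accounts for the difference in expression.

Fecal Tritrichomonas copies can remain steady while cecal burden drops, and ileal tuft transcripts track the cecal value.

**Question 1. Do her measurements rule out a difference in burden?**

They do not. Feces may reflect shedding and miss protists associated with mucus. Cecal succinate follows burden only weakly and can stay high when the tuft response weakens.

**Question 2. Which frozen sample should she assay, and how?**

She should use the cecal contents, because qPCR on ileal contents often fails or varies widely. She extracts about 150 mg, bead-beating before and after five minutes at 95°C, and quantifies ribosomal DNA copies against purified amplicon standards. She then plots each mouse's Pou2f3 against cecal and fecal copies separately, and fits expression against cecal burden, group and sex.

**Question 3. What may she conclude?**

If co-colonized mice have fewer cecal copies and both groups share a line, the weaker response is associated with lower burden. A gap at comparable burdens suggests another mechanism as well. The supporting evidence is limited and correlational, so altered metabolism and suppression remain possible.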